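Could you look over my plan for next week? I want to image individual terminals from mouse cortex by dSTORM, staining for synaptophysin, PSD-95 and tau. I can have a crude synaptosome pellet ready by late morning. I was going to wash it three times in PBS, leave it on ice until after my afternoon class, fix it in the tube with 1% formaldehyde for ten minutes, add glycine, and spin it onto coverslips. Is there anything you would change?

The biggest change is the fixative. Formaldehyde clumps suspended synaptosomes even under your gentle conditions, probably because its reversible reactions cannot be fully quenched. Discarding big clumps afterward still leaves unrelated particles joined as convincing false synapses. Use EGS, ethylene glycol bis(succinimidyl succinate), whose leftover reactive groups are permanently inactivated by glycine or water. Also skip the extra spins and the afternoon wait, since both promote aggregation before fixation.

1. Beforehand, treat ethanol-rinsed coverslips with 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C. Rinse three times in water and dry. Polylysine is an alternative.
2. Make fresh 100 mM EGS (45.6 mg/mL) in dry DMSO.
3. Promptly resuspend the pellet in ice-cold PBS and pass it once through a 27-gauge needle. Keep out Tris and other amines, which consume EGS.
4. Dilute the stock 1:50 to 1:40 into the sample, giving 2–2.5 mM, and incubate for 10 minutes.
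5. Quench in 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
6. Leave the suspension on the coverslips for one hour, then rinse twice with PBS. The negative particles bind the positive surface without centrifugation.
7. Permeabilize with 0.05% Triton X-100 for 10 minutes, block, and stain. All three of your targets can be stained after EGS, but validate your particular antibodies.

The evidence for improved dispersion is qualitative, so confirm in brightfield that particle sizes match those of an unfixed aliquot at equal density. Plate a dilution series too, and choose a loading where chance neighbors are rare. Pairing that rises with loading suggests false pairs.

Neither check excludes aggregates that formed before fixation, and how many survive this procedure is unknown. Dye two aliquots different colors, mix them before processing, and count double-positive particles before you trust any colocalization.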